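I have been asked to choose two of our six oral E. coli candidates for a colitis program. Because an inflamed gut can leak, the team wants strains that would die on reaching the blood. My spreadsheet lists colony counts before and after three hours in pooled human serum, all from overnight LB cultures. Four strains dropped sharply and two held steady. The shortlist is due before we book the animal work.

Most people would sort by killing and take the top two. But that would rank how these strains behave after LB. An E. coli that looks sensitive in that state can multiply in serum after growth in minimal medium. The shift differs between strains, so I can't rescue the ranking with a correction factor.

I need all six, plus sensitive and resistant controls, grown in both LB and M9 with 0.4% glucose. I'll wash the starters, leave out iron, yeast extract and casamino acids, and match growth phase. Washed cells will go directly into nine volumes of normal or heat-inactivated serum, with plating at zero, one and three hours on separate days.

Then I'll calculate F = CFU(t)/CFU(0) and rank each strain by its highest survival in normal serum. Anything above one is replicating.

Gut-derived cells seem to resemble minimal-medium cultures, though the mouse evidence is thin. I'll therefore check the finalists using uncultured bacteria from the feces of singly colonized mice. The shortlist has to wait for the M9 counts.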